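Dear colleague,

A head movement of half a millimetre can get a frame deleted from a brain scan. Researchers then check motion in the surviving frames and may find nothing amiss, although their connectivity estimates still depend on how much each person lost. Whenever cleaning takes unequal amounts, tidy leftovers are no proof of a fair comparison.

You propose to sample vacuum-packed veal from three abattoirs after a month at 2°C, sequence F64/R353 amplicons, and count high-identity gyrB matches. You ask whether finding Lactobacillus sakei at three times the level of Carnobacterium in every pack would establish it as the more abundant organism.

Your species are like those participants, and your high identities describe only the surviving reads. Carnobacterium will lose far more, so even a consistent threefold lead could be the filter's doing. The difference is that your deleted material is worth having back.

These primers amplify parE as well as gyrB, and that paralogue provides 70–95% of Carnobacterium's reads, against roughly 30% for L. sakei. Dropping it reduces them 3- to 20-fold and 1.4-fold respectively. Please add parE to your references, sum both genes for each species without halving, and divide by all reads of both. If L. sakei still leads, confirm that by qPCR on a few packs.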